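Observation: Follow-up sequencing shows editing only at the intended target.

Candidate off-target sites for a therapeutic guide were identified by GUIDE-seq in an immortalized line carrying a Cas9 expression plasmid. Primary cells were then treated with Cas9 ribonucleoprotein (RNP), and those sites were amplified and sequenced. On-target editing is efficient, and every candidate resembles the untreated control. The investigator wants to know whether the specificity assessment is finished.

Every tested site came from one discovery assay, run with different cells and different delivery from the treatment. Although plasmids tend to cause more off-target cutting overall, rare breaks can go untagged and site preferences can shift. The primary cells may thus carry measurable edits at loci that were never amplified. Support for this comes from a single guide, so test it directly for yours.

1. Predict sites across the genome, tolerating as many as three mismatches within the 19 bases adjoining the PAM.
2. Pool these with the experimental hits. Never discard one for being unedited in the line.
3. Sequence the full pool deeply in primary cells given the actual treatment enzyme, dose and delivery, with matched controls. Recheck marginal signals in separate donors.
4. Retest positives using high-fidelity Cas9, confirming that viability and the intended edit are retained.

Until then, report that the tested sites were below a stated detection limit and that others could exceed it. Afterward, acknowledge that no panel is complete and that short amplicons miss large lesions.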